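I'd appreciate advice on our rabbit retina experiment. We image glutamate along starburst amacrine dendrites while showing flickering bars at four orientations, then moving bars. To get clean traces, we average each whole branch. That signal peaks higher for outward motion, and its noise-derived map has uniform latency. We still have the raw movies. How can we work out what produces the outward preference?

Your branch averaging blends overlapping fields. Their sizes, orientations or surrounds could create nearly as much selectivity as timing differences while leaving latency uniform.

Resegment into single terminals, check they're untuned, and average responses to each bar position in 20 ms bins. Regress half-maximum width, orientation, surround and kinetics against distance outward, grouped by cell and rabbit. Fields widening outward would fit. Sum the fitted inputs, then equalize each property to see which removes tuning. The evidence is model-based, so require your sum to predict withheld motion responses.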